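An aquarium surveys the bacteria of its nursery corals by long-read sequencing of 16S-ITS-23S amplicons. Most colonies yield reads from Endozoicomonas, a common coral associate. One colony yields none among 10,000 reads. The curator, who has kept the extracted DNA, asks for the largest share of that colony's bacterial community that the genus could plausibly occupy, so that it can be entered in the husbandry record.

To become a read, a template must be extracted, amplified, retained by filters and correctly named. Let r be the genus's success through these stages relative to the community average, and p its true share. Each read then belongs to it with probability pr, so

P(zero among N reads) = (1 − pr)^N ≈ exp(−Npr).

Equating this to 0.05 gives the 95% bound p ≈ 3/(Nr).

For this colony, r = 1 gives 0.03%, whereas r = 0.002 gives 15%. The data constrain only the product pr. Long-read workflows can indeed lose genera at around 10% or more, and other colonies, which may host other strains, do not establish r here.

A ceiling must therefore come from another measurement. Run targeted and total bacterial qPCR on the saved DNA, with positive controls and extraction blanks. Signal clearly exceeding the blanks makes the zero false. Failing that, divide the validated detection limit by total 16S copies. Meanwhile, record "not detected in 10,000 reads; could still be abundant".

Evidence on how often r collapses is limited and mixed, so check your workflow with a known mixture of coral isolates.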